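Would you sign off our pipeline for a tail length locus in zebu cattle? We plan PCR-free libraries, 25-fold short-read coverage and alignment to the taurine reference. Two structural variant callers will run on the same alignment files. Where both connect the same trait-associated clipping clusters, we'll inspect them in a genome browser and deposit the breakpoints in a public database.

Both callers and your own eyes will depend on one earlier decision about where each read belongs. Checks that share an input also share its mistakes, and best-match placement makes systematic ones when the true source isn't among the choices.

Zebu sequence absent from the taurine assembly could be placed on a short repeat at an unaltered site, with the remainder clipped. All three checks might approve, and you would deposit a variant that is misplaced or too large.

Run the pipeline to find candidates, but hold the submission, because a clean edge and perfect association can both occur without a break. Take animals of contrasting genotype, preferably homozygotes, and sequence across each candidate using long-range PCR and long reads. Insert the allele you find into the reference and redo the alignment. Deposit its junctions when carrier reads pass through them unclipped and the clusters have cleared from all the original sites.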